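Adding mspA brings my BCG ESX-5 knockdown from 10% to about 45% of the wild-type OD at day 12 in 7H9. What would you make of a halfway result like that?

I would read it as a partial rescue, provided it repeats in independent transformants. Poor nutrient uptake across the outer membrane probably explains part of the defect, but 45% at one time point does not tell you how large a part.

There are four likely reasons for the remaining gap:

- MspA may replace only some of what ESX-5 substrates do, in uptake or envelope integrity. In that case, rescue will plateau as porin expression rises.
- The medium may be limiting rescue. The copper and zinc in 7H9 can each inhibit an M. tuberculosis ESX-5 knockdown carrying MspA while sparing wild type with the porin, and BCG may behave similarly.
- The porin level may be too low. Compare two promoter strengths, using ethidium bromide uptake as a rough check of permeability.
- MspA may carry its own cost. If wild type with mspA also grows less, use that as your denominator and try weaker expression.

Next, run wild type and knockdown, each with mspA or empty vector, with and without induction. Use both standard 7H9 and a homemade version with iron but neither copper nor zinc, comparing strains within each medium. Start three clones of each at OD 0.05 and read every day or two. A steady intermediate doubling time in both media supports true partial rescue, whereas late takeoff suggests adaptation or escape from the knockdown.

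Check target repression by RT-qPCR in those same cultures, because weaker silencing in the mspA strain would mimic rescue. Plate for CFU at day 12 as well, since envelope changes can alter clumping and distort OD.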